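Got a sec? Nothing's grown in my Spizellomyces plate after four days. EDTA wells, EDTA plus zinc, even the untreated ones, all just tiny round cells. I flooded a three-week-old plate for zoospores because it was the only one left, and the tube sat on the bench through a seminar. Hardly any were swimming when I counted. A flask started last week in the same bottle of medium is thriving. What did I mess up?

Most likely your zoospores were already dead or spent. Old plates release few healthy ones, and the wait won't have helped. The untreated wells failed too and your flask is thriving, so EDTA and the medium aren't to blame.

Spread some of that flask onto fresh agar and grow it for two to four days, until you see zoospores being released. Flood with sterile water for 20 to 30 minutes, with your assay wells already filled, then count and inoculate straight away. Only go ahead if most are swimming, and if yields are low, pool several plates.

Check the untreated wells the next day for rhizoids and swelling cells. Include one well inoculated directly from the flask, since growth there alone would point to the harvest again.

If controls grow but neither EDTA group does, zinc might still be keeping spores alive without letting them grow. To check, image, switch all wells to plain medium, and compare regrowth about four days later.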